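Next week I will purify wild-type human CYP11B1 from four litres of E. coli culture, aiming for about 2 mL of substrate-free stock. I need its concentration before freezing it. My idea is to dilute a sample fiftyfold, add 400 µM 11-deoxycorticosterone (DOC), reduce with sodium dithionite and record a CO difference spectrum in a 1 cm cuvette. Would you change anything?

Yes, leave DOC out of the CO sample. CYP11B1 saturated with this steroid is only partly reduced by dithionite, and the assay can fall short by an amount you cannot predict. Prepare two fiftyfold dilutions at room temperature, adjusting if necessary to approach 1 µM. A suitable buffer is 50 mM potassium phosphate at pH 7.4 with 150 mM NaCl, 20% glycerol and 0.05% Tween 20.

To the first, add Cymal-5 to 5 mM, then dithionite, then CO, taking an absolute spectrum each time. In this detergent the wild type goes over entirely to the CO complex, near 448 nm. Make sure yours shows neither an unreduced peak around 392 nm nor a P420 peak around 420 nm. Subtract the scan taken just before CO, and calculate µM as (ΔA450 − ΔA490) / 0.091.

To the second, add only your 400 µM DOC. Confirm a maximum near 392 nm and calculate µM as A393 / 0.096.

Multiply both by the dilution factor. Write the CO value on the tubes if conversion is complete and the two agree. Otherwise, freeze them under the A393 value.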